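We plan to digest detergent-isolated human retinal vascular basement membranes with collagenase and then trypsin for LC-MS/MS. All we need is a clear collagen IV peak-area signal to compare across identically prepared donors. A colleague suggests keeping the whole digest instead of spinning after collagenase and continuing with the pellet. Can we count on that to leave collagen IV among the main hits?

Yes, for these membranes and this measurement you can. If you continue with only the pellet, you discard the collagen IV that collagenase has released, and you could mistake the loss for an unavoidable effect of the enzyme. With the whole digest, it remains a leading component, at roughly an eighth to a fifth of matrix signal, although another protein may rank first.

After 24 hours of collagenase at 37°C, reduce and alkylate the entire mixture, then add trypsin and incubate overnight. Use centrifugation and microscopy to confirm that no insoluble material is left. Desalt everything, inject 2 µg in triplicate, and run a tryptic search. Express collagen IV as a fraction of the peak area from matrix proteins alone.

Keeping everything does not make this a measure of absolute content. The search still misses most collagenase fragments of the helix, and the share may understate the collagen present. Your comparison does not need absolute amounts, so adopt your colleague's suggestion and establish your own share and chain ratio with pilot replicates.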